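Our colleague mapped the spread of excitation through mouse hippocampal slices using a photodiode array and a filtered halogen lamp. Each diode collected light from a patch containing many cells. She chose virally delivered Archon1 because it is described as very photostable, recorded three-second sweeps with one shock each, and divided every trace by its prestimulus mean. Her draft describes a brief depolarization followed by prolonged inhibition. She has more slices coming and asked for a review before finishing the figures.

A hasty reading would report fading light as inhibition. Dividing by the prestimulus mean rescales a sloping baseline but leaves the slope in place. Archon1 earned its reputation in individual cells under strong red lasers, which says little about a diode collecting everything that glows in lamp-lit tissue. Here she should allow for a loss of several percent per sweep, possibly more than ArcLightD or chi-VSFP would show. The lamp excites Archon1 poorly, so fading autofluorescence could be responsible, although that explanation is untested.

The draft needs the following work.

1. Most importantly, she should collect sweeps with no shock in every field, keeping the lamp setting and duration identical.
2. From unfiltered signals that retain the resting light level, she should compute 100 × (F_start − F_end) / F_start. Resting brightness and absolute loss belong beside it, since dimness alone can inflate a percentage.
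3. She should put unlabeled slices under each filter set she uses, to estimate the light and fading contributed by background.
4. For each diode, she should calculate (stimulated − unstimulated) / resting fluorescence. For existing recordings, she can instead subtract an exponential fitted outside the response before dividing. The excluded window must be generous, because population signals need roughly 150 ms just to fall to about a third of peak, and twice that with ArcLightD.
5. She should apply the same correction to a separate shock-free sweep and confirm that it comes out flat. The late dip deserves interpretation only if it exceeds what remains there.

None of this makes Archon1 insensitive. It can give larger responses than the other proteins while drifting by more than its own response. These expectations rest on little evidence and may change with expression level or excitation, so her own control sweeps should decide the matter.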